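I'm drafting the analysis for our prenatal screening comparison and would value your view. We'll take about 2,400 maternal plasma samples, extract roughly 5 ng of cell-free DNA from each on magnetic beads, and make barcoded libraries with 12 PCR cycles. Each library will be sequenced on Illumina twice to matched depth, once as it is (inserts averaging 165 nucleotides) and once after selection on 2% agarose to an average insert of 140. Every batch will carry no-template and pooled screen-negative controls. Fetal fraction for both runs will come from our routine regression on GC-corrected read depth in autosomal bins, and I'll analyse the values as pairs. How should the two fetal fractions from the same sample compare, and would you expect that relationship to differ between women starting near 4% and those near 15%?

Placental fragments peak near 143 nucleotides and maternal ones near 166, so moving the average insert to 140 should keep a considerably larger share of the fetal molecules. The size difference survives library preparation, and selecting after PCR still exploits it.

I do wonder whether selection could shift bin depths and fool your regression into reporting a gain that isn't there. For that to explain the rise, though, the gel would have to remove long fragments without favouring fetal DNA, which is hard to square with those size distributions. GC correction also absorbs much of the composition shift. The regression's calibration could move somewhat, affecting the exact multiplier, and chromosome Y reads from your male pregnancies will show by how much. The enrichment itself is physical.

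As for the starting value, selection multiplies the ratio of fetal to maternal molecules by a broadly similar factor in each sample. Taking 2.5 as a rough illustration, 4% becomes about 9.5%, while 15% becomes about 31%. The fold gain tapers as fetal DNA takes up more of the total, so a logit scale would suit your paired analysis.

I'd expect the selected run to be higher in nearly every pair, typically by roughly twofold. Women starting near 4% should see the larger proportional gain, and those near 15% the larger gain in percentage points.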